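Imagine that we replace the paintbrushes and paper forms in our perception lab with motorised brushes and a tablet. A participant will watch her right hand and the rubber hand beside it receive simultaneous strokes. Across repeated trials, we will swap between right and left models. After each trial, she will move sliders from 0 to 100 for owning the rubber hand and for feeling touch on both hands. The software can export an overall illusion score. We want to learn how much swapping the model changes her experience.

Export the two sliders as separate columns, and name ownership as your primary outcome before anyone sits down. That choice matters more than anything else I'll say about this apparatus.

Why? We have changed the equipment, but she still sees her own hand brushed alongside a rubber one. Give her a left model and she will tend to feel less ownership while continuing to report touch on both hands. The software's overall score blends the response that moves with the response that stays high. You get a diluted effect, which you may fail to detect, and a finer response scale does nothing to undo the blending.

Now, how do you run it? Word the ownership slider without reference to side, as in "The rubber hand felt like part of me". Fix one mount next to the real right hand and use it for both models. You may be tempted to give the motors more room by shifting the left model across the table. Resist that, because where it matches the felt position of her hidden left hand, it can feel like her own. Balance the trial order, and recruit about 25 people, which gives 80% power for a rough planning effect of dz = 0.6.

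When the data arrive, average over trials to get four numbers per person: ownership with each model and touch with each model. Subtract left-model ownership from right-model ownership. Divide the mean of those differences by its standard error, and you have your paired t statistic. Report the mean difference and its confidence interval in slider points, then do the same for touch as a secondary result.

Someone will point to the high touch ratings and tell you the left hand didn't work as a control. Those ratings show no such thing, and they don't show ownership either. If the ownership slider reliably falls, conclude that side matters and keep the left model as your control.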